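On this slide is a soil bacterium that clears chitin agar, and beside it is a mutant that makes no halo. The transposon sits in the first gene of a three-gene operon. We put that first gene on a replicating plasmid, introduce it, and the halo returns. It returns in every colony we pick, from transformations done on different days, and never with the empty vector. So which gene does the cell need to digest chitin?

You can't tell yet. The transposon may have silenced genes two and three, and our plasmid could have revived them by recombining into the locus, promoter and all. That revival can show up in every colony. The empty vector has no matching sequence, so it tests none of this. The mechanism is inferred, and we don't know how common it is, so look in your own cells.

Above all, measure genes two and three by RT-qPCR or immunoblot in the rescued cultures you score, alongside wild type, mutant and vector control. Then inspect the locus. Primers outside the cloned region detect repair, and a vector primer paired with a chromosomal one detects integration. Continued drug resistance and recoverable plasmid don't exclude integration.

If those genes stay off and the halo returns, gene one suffices. If they're back on, you've implicated the operon, and gene one may or may not matter. In that case, make an unmarked in-frame deletion, complement from a distant site with minimal shared sequence, and check expression again.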